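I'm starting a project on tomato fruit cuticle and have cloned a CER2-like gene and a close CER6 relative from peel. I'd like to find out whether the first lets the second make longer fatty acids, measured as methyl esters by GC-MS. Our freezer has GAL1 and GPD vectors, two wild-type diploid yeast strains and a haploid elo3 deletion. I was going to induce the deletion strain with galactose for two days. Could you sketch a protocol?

I would start with GPD in a wild-type diploid. The expression regime can determine your answer: a pair may simply make more of the existing fatty acids after two days of GAL1 induction, yet complete another elongation cycle under constitutive expression. Support for this comes from maize proteins, and galactose does work for Arabidopsis pairs, so regard it as a starting point for tomato.

1. Clone each gene behind GPD (TDH3) on a high-copy plasmid.
2. Transform a diploid with its native elongase intact. Deletion haploids can fail to show extension even when the genes are expressed, though whether the deletion or ploidy is responsible is unclear.
3. Prepare the pair, each gene alone and empty vectors, with three independent cultures of each.
4. Grow them in selective glucose medium at 30°C for 72 hours. Keep promoter, sugar and duration as a package, because their individual contributions are unknown.
5. Run diluted standards to establish that you can see traces of 30:0 and longer products.
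6. Record total very long chain fatty acids and maximum length separately. Call extension only when the pair yields a longer product that every control lacks.
7. Repeat the experiment in your other diploid.

If you also run GAL1 and get only bigger peaks, wait for the GPD cultures before interpreting them. To explore a disagreement, compare GAL1 on galactose, GPD on galactose and GPD on glucose, sampling each at 48 and 72 hours. Report any negative with its promoter, medium, time and host, noting that those conditions may hide extension.

A positive could rely on yeast components, and it establishes neither binding nor the mechanism in fruit. Yeast may also stop short of the plant's chain lengths, so follow up with tomato mutants or complementation.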